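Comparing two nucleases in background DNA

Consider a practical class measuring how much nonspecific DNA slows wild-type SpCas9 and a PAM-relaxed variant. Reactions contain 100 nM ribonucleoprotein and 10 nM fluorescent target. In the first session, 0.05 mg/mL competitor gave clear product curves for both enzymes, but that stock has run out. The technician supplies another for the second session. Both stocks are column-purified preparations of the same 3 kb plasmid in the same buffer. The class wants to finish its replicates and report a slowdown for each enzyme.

Measure the new stock's concentration and use it at the same 0.05 mg/mL. Matching by mass is sound here.

A replacement competitor needs its own titration when it is a different kind of DNA. Sheared genomic DNA, with its diverse sequences and many ragged ends, can inhibit far more than the same mass of plasmid, leaving wild-type at a low plateau and relaxed variants at baseline. These two stocks, however, contain one plasmid prepared in one way. Equal masses supply the same sequences, and neither has been sheared. Modest differences in supercoiling should matter little. The established dose therefore stands, and the class proceeds as usual.

1. Determine each enzyme's active fraction from the endpoint of a reaction with equimolar enzyme and target. It may be only about half.
2. Mix the target with the plasmid, and prepare a parallel tube without plasmid for each enzyme. Keep the buffer and temperature as before.
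3. Start the reactions by adding ribonucleoprotein, so that it meets target and competitor together.
4. Quench aliquots at intervals from a few seconds to about two hours. Separate them on a gel and calculate Y, the cleaved signal divided by the total in the lane.
5. Fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)) with the amplitudes free. Use a single exponential if the slow phase is poorly defined.
6. Divide the fast rate constant without plasmid by that with plasmid to obtain the slowdown. Combine the replicates from both sessions, and list the amplitudes beside the rates.
7. Confirm the pattern with a second guide and a gel shift using catalytically inactive enzyme. Lower target occupancy in the presence of plasmid supports sequestration.

Expect the relaxed variant to be slowed considerably more than wild-type. State the result as applying to this plasmid at this concentration.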